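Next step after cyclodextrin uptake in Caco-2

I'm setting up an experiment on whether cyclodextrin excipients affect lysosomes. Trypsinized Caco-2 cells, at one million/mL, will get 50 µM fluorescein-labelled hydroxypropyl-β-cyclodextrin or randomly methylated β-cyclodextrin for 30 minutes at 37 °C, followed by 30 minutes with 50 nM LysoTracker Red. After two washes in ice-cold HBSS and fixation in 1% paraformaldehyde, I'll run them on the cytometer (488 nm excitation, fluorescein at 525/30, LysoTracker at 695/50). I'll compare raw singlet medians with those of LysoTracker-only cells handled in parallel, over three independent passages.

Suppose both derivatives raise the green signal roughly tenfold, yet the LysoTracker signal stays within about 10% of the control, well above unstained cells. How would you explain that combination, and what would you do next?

I picture a freshly detached cell sipping medium for half an hour. It takes cyclodextrin into endosomes, some of which begin delivering to existing lysosomes. At 50 µM, well below the millimolar levels used to strip cholesterol, it has little reason to suffer membrane damage, and an hour is short for building new lysosomes. It can easily turn green without changing its acidic volume.

Could fluorescein be propping up the red signal? LysoTracker Red is excited poorly at 488 nm, but fluorescein's tail at 695/50 is also weak, roughly a percent or a few of the green signal depending on settings. With green only tenfold above background and red well above unstained, that contribution should be small. It would also have to cancel a real loss almost exactly for both derivatives, which I find unlikely.

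Next the cell is chilled, washed and fixed, so its lysosomal pH gradient is gone by the time it is measured. I am reading retained dye, some of it nonspecific. LysoTracker Red does partly survive aldehyde fixation, and the controls get the same handling, so I would expect this to blunt small differences. Hiding a large one would require most of the remaining signal to be independent of acidity, which is easy to check.

My reading is that both derivatives are taken up, probably by fluid-phase endocytosis, without grossly changing the acidic compartment at this dose and time. Next I would image live, adherent cells after a pulse and chase to see whether the green signal is internal and reaches lysosomes, remembering that acid dims fluorescein. I would also repeat the cytometry unfixed, with cyclodextrin-only tubes for compensation and bafilomycin to establish the assay's range. Then I would test longer exposures at excipient-relevant concentrations, using LAMP1 or cathepsin activity, before concluding that lysosomes are unaffected more generally.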